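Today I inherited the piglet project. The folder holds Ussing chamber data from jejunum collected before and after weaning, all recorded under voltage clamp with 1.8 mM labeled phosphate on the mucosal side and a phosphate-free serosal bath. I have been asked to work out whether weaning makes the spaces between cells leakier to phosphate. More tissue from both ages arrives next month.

The usual move is to divide absorptive flux by concentration and call it leak, but that treats a saturated carrier as though it had stopped. It has only reached its ceiling, which could lie above the diffusive flux even with little protein present. If weaning changes the carrier, I could wrongly blame the junctions. Clamping and straight time courses won't protect me.

So I need adjacent pieces from each new piglet, one run as before and one with the 1.8 mM phosphate and tracer on the serosal side only, both at 0 mV. I'll put a confidence interval on the forward-to-reverse ratio at each age. If it sits tightly around one, diffusion is a fair reading. If forward flux wins, the difference is my active estimate, and reverse flux divided by 1.8 mM is my permeability.

I can't borrow a correction from mice, where the evidence is thin anyway. I'll mount gently, since edge damage inflates reverse flux, as would secretion. The old files get reported as apparent total permeability.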